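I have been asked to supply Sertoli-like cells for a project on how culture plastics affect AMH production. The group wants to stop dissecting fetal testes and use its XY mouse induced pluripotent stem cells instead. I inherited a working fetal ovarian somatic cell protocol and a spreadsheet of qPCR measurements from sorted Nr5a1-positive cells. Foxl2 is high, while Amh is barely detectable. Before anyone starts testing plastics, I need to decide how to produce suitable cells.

I cannot measure a loss of AMH in cells that hardly make it. This recipe produces ovarian-like cells even from XY lines, so repeating it with another male clone is unlikely to help. What I need is WNT inhibition.

I will leave the early steps intact, including the CHIR99021 that induces Nr5a1, and use 10% KnockOut Serum Replacement. My day 4 medium will contain 20 μM IWR1, 20 ng/mL BMP4 and 2 ng/mL FGF9. I am tempted to drop BMP4 because it promotes ovarian development in embryos, but functional Sertoli-like cells arise with it included. Dropping it would only introduce an untested variable. Extra FGF9 would not do the inhibitor's job either.

Day 6 is too early, so I will collect around day 8. The recipe comes from embryonic stem cells, which means I must verify it in our reprogrammed line. Against wells lacking IWR1, I will look for more Amh and Dhh and less Foxl2. I will also stain for AMH and PAX8, since Sox9 alone could count Pax8-positive supporting-like cells as Sertoli cells.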